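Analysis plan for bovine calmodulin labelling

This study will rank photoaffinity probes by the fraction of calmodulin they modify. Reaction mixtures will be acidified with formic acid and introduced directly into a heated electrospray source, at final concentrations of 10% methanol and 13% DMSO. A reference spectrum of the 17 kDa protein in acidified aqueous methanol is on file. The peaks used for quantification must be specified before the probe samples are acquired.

Most analysts would reuse the reference peaks, or move to higher charges in expectation of supercharging. Either choice could miss the strongest signal, because this much DMSO can cost an acid-unfolded protein around two charges. We will provisionally centre on 0.85–0.9 times the reference average charge. As the effect is not seen consistently across laboratories, we will verify it by recording calmodulin's complete envelope in the 13% DMSO sample solvent under the final source conditions. The consecutive charge states giving the most total signal in that control will be used for quantification.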